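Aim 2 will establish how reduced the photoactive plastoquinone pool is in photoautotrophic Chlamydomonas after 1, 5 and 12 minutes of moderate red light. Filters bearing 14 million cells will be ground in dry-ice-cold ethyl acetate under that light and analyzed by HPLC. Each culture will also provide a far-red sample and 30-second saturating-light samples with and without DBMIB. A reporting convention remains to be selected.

Reviewer's comment: Readers may fear reoxidation between illumination and extraction, but grinding in the beam leaves no dark interval. In selecting a convention, consider instead that every time point outlasts the sample most likely to be called the maximum. If the responsive population is open to slow traffic from elsewhere, it has no single size. The longer one waits, the more molecules have passed through it.

Stored plastoquinone probably supplies such traffic in these cells. A rising curve could then be misread as progressive reduction of a fixed thylakoid pool, and a curve cut off at 100% would show a false plateau.

The proposal should say that the 30-second sample does not bound longer treatments, even when its DBMIB partner agrees. Expect about half of all plastoquinone to be reduced in it, and possibly two-thirds after five minutes of moderate light.

Plot the reduced fraction of the total against time, obtaining each total from an aliquot reduced with 5 mM NaBH₄, and show both references. Track total plastoquinone per cell as well, since a steady total should favor recruitment and a rising one would point to synthesis. Present normalized pool reduction second, as an index with values over 100% retained.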